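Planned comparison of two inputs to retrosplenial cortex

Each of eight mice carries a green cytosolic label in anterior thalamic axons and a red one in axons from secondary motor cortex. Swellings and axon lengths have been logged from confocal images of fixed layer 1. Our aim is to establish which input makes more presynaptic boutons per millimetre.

Raw counts could misrank these inputs, because swellings of any size may lack synapses and shaft synapses go uncounted. Reported error rates are inconsistent, and whether pathway or method explains this is untested, so we will check each input separately.

Electron microscopy of imaged axons will supply p, the proportion of swellings bearing synapses, and s, the proportion of presynaptic sites found optically. We will multiply each input's swellings per millimetre by p / s, propagating both uncertainties and resampling animals. Any uncalibrated input will be reported as raw varicosity density, with a sensitivity range spanning declared assumptions for both proportions.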